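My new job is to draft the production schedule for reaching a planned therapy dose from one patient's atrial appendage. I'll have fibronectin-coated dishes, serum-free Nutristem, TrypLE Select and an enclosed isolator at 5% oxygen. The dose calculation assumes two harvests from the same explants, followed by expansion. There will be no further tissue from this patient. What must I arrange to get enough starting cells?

That assumed second harvest, in a serum-free isolator, is the weak point. Atrial explants there produce normally at first, then yield barely anything with refeeding alone. I could mistake that for exhaustion and discard irreplaceable tissue that's still releasing cells.

Reapplied fibronectin gives a robust second collection. Its exact gain isn't established, so I'll base expansion times on actual counts. I'm writing this into the batch record directly after harvest one: coat with 10 µg/mL fibronectin in saline for 30 minutes, change to complete serum-free medium, and continue culturing.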